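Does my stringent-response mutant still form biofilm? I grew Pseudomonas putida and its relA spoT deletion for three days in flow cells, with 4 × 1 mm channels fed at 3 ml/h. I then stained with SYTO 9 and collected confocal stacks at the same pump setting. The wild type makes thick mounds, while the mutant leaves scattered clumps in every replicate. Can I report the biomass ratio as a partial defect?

Your flow gives only about 1 mPa of wall shear, so those clumps may simply be lying on the glass. SYTO 9 counts them, alive or dead, which can make a severe defect look partial.

Before imaging, flush every channel identically with warm medium. No standard rate exists, so raise the flow in spare wild-type channels until drifting cells disappear and biomass levels off without mounds tearing. Return to 3 ml/h and stain with SYTO 9 plus propidium iodide. Call the clumps biofilm only if they stay attached and are viable.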